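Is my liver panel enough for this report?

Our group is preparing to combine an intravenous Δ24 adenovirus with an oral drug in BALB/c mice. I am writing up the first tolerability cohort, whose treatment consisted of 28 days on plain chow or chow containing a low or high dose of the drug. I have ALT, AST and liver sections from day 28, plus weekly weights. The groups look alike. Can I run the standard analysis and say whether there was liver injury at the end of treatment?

A hasty verdict would reject your data for having only one bleed, and that would waste a sound cohort.

The objection applies when mice receive the adenovirus intravenously. Incoming capsids can kill Kupffer cells, with an enzyme rise at around 12 hours that may soon disappear, while viral gene expression in the liver is linked to sometimes severe injury at 48–72 hours. Either sample alone can then mislead.

Your animals received only chow and drug. They had no capsids or viral genes, so those windows have no special meaning for them.

Go ahead with one-way ANOVA for each enzyme, taking logs if the values are skewed, followed by Dunnett's test against plain chow. Give the differences with confidence intervals, have the sections scored blind, and check the weights. If everything agrees, report no evidence of liver injury at day 28 at these doses.

Schedule both bleeds once the virus joins the regimen. Its time course varies between laboratories, so verify it in a pilot with your own vector and strain.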